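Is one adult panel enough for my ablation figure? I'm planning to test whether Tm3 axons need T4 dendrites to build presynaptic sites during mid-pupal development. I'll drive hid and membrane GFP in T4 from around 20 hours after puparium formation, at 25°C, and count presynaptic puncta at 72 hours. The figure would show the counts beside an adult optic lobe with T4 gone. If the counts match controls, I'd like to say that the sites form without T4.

T4 dendritic signal persists for days after hid comes on, even though almost none survives to adulthood. With your onset, expect about half to be present on the day you count. That is a rough figure from limited data, and brightness won't tell you whether it represents live cells or debris.

Your figure therefore needs pupal panels covering the period when the sites form. Image ablated brains beside same-stage controls, and plot (mean GFP/mean neuropil counterstain) as a percentage of control, keeping region and depth matched. Use a LexA-driven T4 reporter to confirm any apparent loss, since your GFP only shows cells the driver has reached.

If much is left, switch to a driver that starts near puparium formation and quantify again. That removes far more during dendrite growth. Check that the layers and input targeting are still sound.

Write "without T4" only for the period when your images show it largely gone. If that period never comes, write "partial ablation" and make no claim from the matching counts.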